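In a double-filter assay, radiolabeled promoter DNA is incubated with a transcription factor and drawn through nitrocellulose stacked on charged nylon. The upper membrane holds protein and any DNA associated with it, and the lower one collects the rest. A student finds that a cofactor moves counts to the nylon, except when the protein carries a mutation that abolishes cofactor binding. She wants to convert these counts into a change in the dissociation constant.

Start with where DNA can be. Let F be the fraction of input that is free, C the fraction in soluble complex, and A the fraction in aggregates, whether trapped on the filter or left in the tube. Then F + C + A = 1.

For simple binding at free soluble protein concentration P, Kd = P × F/C. The usual calculation treats everything that fails to reach the nylon as bound, so even with P known it gives:

Apparent Kd = P × F/(C + A) = Kd × C/(C + A).

A cofactor that shrinks the aggregate share therefore raises apparent Kd while true Kd stays fixed. A protein unable to bind cofactor changes in neither respect, so both explanations predict the mutant's behavior. The procedure follows from needing to separate C from A.

1. Titrate protein against the promoter and unrelated DNA of similar length. Similar retention warns of nonspecific capture.

2. Filter equal inputs with and without prior centrifugation. Nylon counts estimate F, and nitrocellulose counts after spinning estimate C. Divide by total counts from a DNA-only sample, since normalizing within samples conceals losses. Calculate A = 1 − F − C.

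3. Apply ΔF = −ΔC − ΔA, which is the central comparison. A gain drawn from C makes release plausible, while one drawn from A suggests solubilization.

4. Confirm A directly. Examine protein with and without DNA, each with and without cofactor, for wild type and mutant. Check cloudiness, pellets, and signal lost on spinning.

5. Obtain Kd from full titrations in cleared solution, for example by thermophoresis, with no ligand, saturating cofactor, and a nonbinding analogue. Large spin losses invalidate nominal concentrations, so use less protein or adjust salt or detergent.

6. Calculate Kd(cofactor)/Kd(no ligand). Accept weakening only when the change clearly exceeds both replicate uncertainty and the analogue's effect.

When binding is specific and A is negligible, the usual calculation holds. A ratio near 1 leaves open cellular regulation through other sites or partners.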